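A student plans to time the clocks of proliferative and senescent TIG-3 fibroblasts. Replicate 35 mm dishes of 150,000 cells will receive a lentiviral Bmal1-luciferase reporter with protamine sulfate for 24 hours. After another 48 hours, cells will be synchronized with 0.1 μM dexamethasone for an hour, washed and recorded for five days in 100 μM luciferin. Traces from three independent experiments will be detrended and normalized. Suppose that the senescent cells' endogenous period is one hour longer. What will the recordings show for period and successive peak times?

The senescent cultures will show a period about one hour longer, and their peaks will fall progressively later. If proliferative cells cycle every 24 hours, for example, senescent cells will cycle every 25. The lag will grow by about an hour per cycle, reaching roughly four to five hours by the end of the recording, on top of any initial phase offset.

Dexamethasone aligns the cells within each dish, and after washout they run at their own period, so the difference accumulates. Both rhythms will damp as individual cells drift apart, but several cycles in three experiments should resolve the change.

The two cell types may take up different amounts of virus, but that would alter period only if the reporter interfered with the clock. It carries a Bmal1 promoter driving luciferase and makes no clock protein, and ordinary lentiviral copy numbers are far too low to soak up much of the clock's transcription factors. Uptake therefore mainly sets brightness, which normalization removes, while the spacing between peaks reflects the endogenous period.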